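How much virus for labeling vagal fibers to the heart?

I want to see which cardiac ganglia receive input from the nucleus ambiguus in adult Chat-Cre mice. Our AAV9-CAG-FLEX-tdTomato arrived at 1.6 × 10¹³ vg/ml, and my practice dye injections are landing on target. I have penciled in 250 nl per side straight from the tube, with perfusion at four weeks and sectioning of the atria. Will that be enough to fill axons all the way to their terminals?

Dilute that stock tenfold in cold sterile PBS, to 1.6 × 10¹² vg/ml. AAV in the ventrolateral medulla can reportedly cause sudden toxicity two to three weeks after injection, so mice that recover nicely may never reach your endpoint. Inject 50 nl at each of three right-sided sites, about 300 µm apart rostrocaudally. That dose can still label axons in cardiac ganglia if you immunostain your sections for tdTomato. No safe threshold is established, so first take a few mice through all four weeks, with humane endpoints and daily checks of weight, breathing and activity.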